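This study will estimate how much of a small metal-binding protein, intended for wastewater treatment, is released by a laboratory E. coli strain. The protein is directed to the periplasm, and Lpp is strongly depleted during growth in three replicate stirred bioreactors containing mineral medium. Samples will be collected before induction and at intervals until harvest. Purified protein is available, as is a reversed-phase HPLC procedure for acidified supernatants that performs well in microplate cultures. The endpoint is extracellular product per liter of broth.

The primary measurement will be gel densitometry of detergent-solubilized supernatant. Acid extraction with HPLC can miss almost all of a released peptide under these culture conditions, probably through enclosure in outer membrane vesicles. That evidence is limited to one fusion peptide in one host background, so its relevance to our protein will be tested directly.

After cells are pelleted, supernatant will receive no acid, filtration or ultracentrifugation. It will be heated in SDS sample buffer and run at several dilutions on Coomassie-stained Tricine gels. Every gel will carry purified standards, and preinduction samples will identify overlapping host bands. Only intact bands within the linear range will count. The endpoint, in g/L, will equal band mass in micrograms divided by original supernatant volume in microliters, multiplied by the liquid fraction of the broth.

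Early, middle and late bioreactor samples will also undergo HPLC. Being more precise, it will replace densitometry if the two agree within replicate error at every stage. Otherwise, gel estimates will be reported. Microplate performance and spike recovery will not count as validation, because neither demonstrates extraction from the vesicles of a bioreactor culture.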